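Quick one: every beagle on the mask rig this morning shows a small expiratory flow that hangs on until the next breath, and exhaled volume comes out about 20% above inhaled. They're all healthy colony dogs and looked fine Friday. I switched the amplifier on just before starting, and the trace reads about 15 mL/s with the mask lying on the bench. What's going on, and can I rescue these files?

This is almost certainly a zero offset, probably because the amplifier was still warming up, and the files should be recoverable. A mask on the bench should read zero. Over a three-second breath, a false 15 mL/s adds 45 mL to the difference between exhaled and inhaled volume, which is about the mismatch you're seeing. It also makes the normal pause look like continuing expiration.

Work on copies of the raw flow traces. Measure the offset in a mask-off stretch of each file and subtract it from the whole signal. If you have no such stretch, use the flat end-expiratory pauses, or find the constant that balances inhaled and exhaled volume over 20 or more steady breaths. That last method can hide leaks, so note where you used it. Check the start and end of each recording and interpolate if they differ, since the offset may have drifted through the morning.

Then rerun breath detection and volume integration, because the timings and flow ratios will be wrong too. The pauses should now sit on zero and the volumes should agree within about 5%. A small expiratory excess is normal because exhaled air is warm and humid. If you only saved summary values, I'd record the dogs again.

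Before the next dog, warm up the amplifier and any pneumotach heater for 30 minutes, zero with no airflow, and pump a calibration syringe both ways, aiming for agreement within 3%. If you calibrated this morning with the offset present, do this check before reprocessing, as the gain may also need correcting. Should the zero keep wandering, dry the screen and pressure lines, then disconnect the lines from the transducer. Drift that persists with both ports open points to the transducer or amplifier.

From now on, record ten seconds with the mask off before and after each dog, so every file carries its own zero.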